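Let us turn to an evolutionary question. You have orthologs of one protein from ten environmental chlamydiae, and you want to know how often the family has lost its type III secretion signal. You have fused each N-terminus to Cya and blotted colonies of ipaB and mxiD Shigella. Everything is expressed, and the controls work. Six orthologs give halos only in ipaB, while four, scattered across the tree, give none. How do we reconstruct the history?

Put all four of those fusions through a liquid-culture test before you mark a single loss. Secretion can occur without a halo, so mapping the plate results could invent evolutionary events.

Take exponential cultures of both strains and blot cells and medium for Cya, with the medium concentrated about 25-fold relative to the cells. Each time, confirm that cAMP receptor protein stays inside and that ipaB releases IpaD.

Now ask what share got out, because a faint band from a massively expressed fusion proves nothing. Divide the unsaturated supernatant intensity by the supernatant-to-pellet ratio of culture volumes loaded. Then divide that corrected value by itself plus the unsaturated pellet intensity. You have no validated threshold, so run known positives and negatives alongside.

A clear share in ipaB alone means present. Nothing, or that mere trace, means no signal detected. If mxiD releases it, or expression or controls fail, code it as unknown.

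Check the negatives' start codons against the other orthologs, and then map your states. Any losses remain provisional, since a fusion can display a real signal badly.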